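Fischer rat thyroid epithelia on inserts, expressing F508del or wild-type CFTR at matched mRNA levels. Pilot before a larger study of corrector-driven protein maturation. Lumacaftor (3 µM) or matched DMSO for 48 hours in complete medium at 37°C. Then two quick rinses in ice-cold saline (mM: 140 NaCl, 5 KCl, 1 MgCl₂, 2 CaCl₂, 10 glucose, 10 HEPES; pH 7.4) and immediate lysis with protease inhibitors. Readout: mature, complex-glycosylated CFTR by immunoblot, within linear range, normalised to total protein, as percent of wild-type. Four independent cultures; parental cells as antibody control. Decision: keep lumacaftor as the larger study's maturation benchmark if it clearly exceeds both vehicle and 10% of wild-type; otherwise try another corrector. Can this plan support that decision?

A useful maturation benchmark would give more complex-glycosylated F508del CFTR than vehicle does, reaching over 10% of wild-type. The issue is whether an ineffective compound could produce that same blot.

Low temperature can rescue F508del processing, which makes the ice-cold rinse a candidate. However, that rescue requires hours at temperatures that still permit trafficking. Two quick rinses near 0°C halt transport to the Golgi, and vehicle cells receive them too.

The rinses also remove lumacaftor, which might instead hide a real effect. Yet mature protein accumulated over 48 hours turns over in hours in warm cells, so it cannot disappear appreciably before immediate lysis with protease inhibitors. The saline's composition could matter for a transport measurement, but it cannot change glycans already attached.

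Unequal expression could inflate the percentage of wild-type, but mRNA levels are matched between the lines. Matched DMSO accounts for solvent effects, parental cells identify nonspecific bands, and linear detection with total-protein normalisation addresses saturation and loading. Four independent cultures provide the variability against which a clear excess can be judged.

Serum binding could reduce free lumacaftor, and rescue in these rat cells need not equal rescue in human airway cells. Neither undermines a pilot asking whether this treatment works as a benchmark under these culture conditions. Likewise, mature F508del may gate poorly, but the decision concerns maturation, which the complex-glycosylated band reports directly.

Whether lumacaftor will pass the threshold remains to be measured, but either outcome would be interpretable. The plan can support the decision and should proceed as written.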